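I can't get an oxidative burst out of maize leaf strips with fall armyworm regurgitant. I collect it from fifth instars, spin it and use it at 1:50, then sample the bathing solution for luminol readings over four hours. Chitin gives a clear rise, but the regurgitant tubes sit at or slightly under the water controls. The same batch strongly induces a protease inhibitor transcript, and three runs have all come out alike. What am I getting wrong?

Most likely the regurgitant is quenching the luminol reaction, or possibly destroying peroxide. Readings below water point that way, while chitin shows that the tissue and assay work, and the transcript shows that the batch is active. Spinning leaves small quenchers and soluble enzymes behind in the supernatant.

To check, add 1 to 10 µM H2O2 to water and to 1:50 regurgitant without tissue, then read immediately and after 30 minutes. Immediate loss suggests interference with detection, while progressive loss suggests peroxide consumption. Also run chitin with and without regurgitant to see whether a real burst gets hidden.

If it quenches, dialyze it, since the likely culprits are small molecules that can interfere even at 1:500. Use a 3.5 kDa membrane overnight against several changes of cold water, apply what stays inside at about 1:100, and sample before treatment and at one, three and five hours. Secretions differ between insects, so repeat the peroxide check. If quenching persists, dialyze further, or treat for ten minutes and rinse before measuring. Heating for ten minutes at 95 °C and spinning is only worthwhile if peroxide is being consumed.

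Confirm that the modified treatment still induces your transcript, since dialysis can remove small elicitors such as volicitin. Also read every two minutes for the first hour, ideally with strips directly in luminol and HRP, because peroxide can vanish between samples.

Your fallback is DAB staining of wounded leaves given regurgitant or water, or a defined elicitor such as volicitin. If cleaned regurgitant spares the chitin burst and still induces the transcript but gives no light, that fraction may simply cause little burst. Protease inhibitor induction through jasmonate needn't come with one.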